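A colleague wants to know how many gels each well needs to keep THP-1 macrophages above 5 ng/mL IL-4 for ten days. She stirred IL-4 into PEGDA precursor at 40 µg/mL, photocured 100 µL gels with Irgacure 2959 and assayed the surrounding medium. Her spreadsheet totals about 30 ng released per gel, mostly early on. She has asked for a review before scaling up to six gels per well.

Most people would divide the required dose by the output of one gel and cast more. However, each gel received 4,000 ng and returned less than 1%. Multiplying that output wastes cytokine without providing a lasting supply. The likely explanation, though unproven, is that curing radicals damage or anchor a small quantity of protein, which here is nearly the whole load. She should remake the gels so that IL-4 never meets the cure.

1. Dissolve Irgacure 2959 at 0.5% w/v in PBS at 70 °C, protected from light. Once cool, add 10% 4 kDa PEGDA and 5% 3-sulfopropyl acrylate potassium salt (SPAK). Its negative charges retain IL-4, extending useful delivery from days to weeks.
2. Expose protein-free 100 µL gels to 365 nm light for ten minutes with oxygen excluded.
3. Wash each for five days in 5 mL PBS at 37 °C. Sterilise, then rinse three times.
4. Load each in 500 µL of 2 µg/mL IL-4 for 24 hours at 37 °C, alongside a gel-free tube. Keep the spent solution and any rinses.
5. Move each into 2 mL serum-containing medium. Collect and replace all of it at 2, 4 and 6 hours, daily through day five, and every two to five days thereafter.
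6. Subtract leftover IL-4 from the amount offered, correcting for gel-free losses, to obtain uptake. Fractional release is the sum of concentration times collected volume, divided by uptake.

She can then choose the gel number from the weakest interval within her ten days, confirming it at her actual culture volume and feeding schedule. One gel may suffice. Soak concentration adjusts the dose, while SPAK adjusts duration.

Finally, she should compare CCL18 and CCL22 induction by late samples, matched fresh IL-4 and blank-gel medium. Support for this approach comes from cells given collected medium, so placing gels directly in cultures needs its own check.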